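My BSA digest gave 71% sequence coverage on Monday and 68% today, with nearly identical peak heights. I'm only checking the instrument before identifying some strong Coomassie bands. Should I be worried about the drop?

No, 71% versus 68% is normal run-to-run variation. Three percentage points of BSA is about 18 residues, or one or two peptides, and borderline peptides come and go depending on which precursors get selected and how they score. Your nearly identical peak heights are better evidence that sensitivity is unchanged.

Provided retention times, peak widths and mass error look as usual, go ahead with the bands. Strong Coomassie bands normally give far more material than identification requires, so start with about a tenth of each digest, or less for very heavy ones. Run a blank after the BSA and between bands so that carryover doesn't confuse the assignments.

I'd only investigate if coverage kept falling over successive checks, peak heights roughly halved, or the peaks became noticeably broader. Even then, try a fresh BSA aliquot before touching the instrument.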